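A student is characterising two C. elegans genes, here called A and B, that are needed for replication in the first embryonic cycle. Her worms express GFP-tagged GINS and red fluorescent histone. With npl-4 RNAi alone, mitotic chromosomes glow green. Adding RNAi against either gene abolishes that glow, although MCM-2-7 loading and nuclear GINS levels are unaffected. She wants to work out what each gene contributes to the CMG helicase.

**Question 1. Has she shown that both genes are needed for assembly?**

No. Depleting an activator such as SLD-2 also leaves little CMG in mitosis, even though GINS was recruited during S phase. Her result fits a fault at either step.

**Question 2. Which experiment would separate the possibilities?**

She should silence each gene without npl-4 RNAi and film the female pronucleus from the close of meiosis II, timing decondensation and comparing GINS on chromosomes with the nucleoplasm. Both faults hinder the unwinding that opens these chromosomes, so any bound GINS stays concentrated enough to see. Untreated, cdc-45 RNAi and mcm-10 deletion embryos supply the normal, unassembled and slowly activated standards.

**Question 3. Suppose both depletions prolong condensation, but GINS remains on chromosomes only when B is depleted. What follows?**

Gene A is required for assembly, although an additional role in activation would be hidden. Gene B probably promotes activation. She should confirm that CDC-45 accompanies the retained GINS. Reduced EdU incorporation would not distinguish the genes, because both defects lower synthesis.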